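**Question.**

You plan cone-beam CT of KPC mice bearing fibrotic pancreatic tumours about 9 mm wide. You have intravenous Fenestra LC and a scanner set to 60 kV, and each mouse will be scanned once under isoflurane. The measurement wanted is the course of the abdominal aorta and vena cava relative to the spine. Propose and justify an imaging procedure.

**Model answer.** A single reading in an animal with poorly supplied tissue raises the question of timing, since a gradual response sampled early passes for none. Vaccine screens can miss tumour antigens in this way, by counting T cells at the antiviral peak, weeks before the slower response has grown. With Fenestra LC, an early scan similarly misses uptake in KPC tumours, which become patchily bright by 24 hours.

That error, however, requires the measured signal to depend on the slow process. Here we are locating large vessels. The agent enters the blood directly, and nothing has to accumulate in the tumour for those vessels to appear.

An ordinary early scan is therefore correct. Inject the supplier's dose intravenously, scan within about an hour while the agent is circulating, and trace both vessels against the vertebrae.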